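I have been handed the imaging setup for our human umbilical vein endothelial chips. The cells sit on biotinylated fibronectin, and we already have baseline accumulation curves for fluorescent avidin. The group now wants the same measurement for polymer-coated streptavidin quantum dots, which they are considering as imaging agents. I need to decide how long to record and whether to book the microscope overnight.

An overnight run would make sense if a 20 nm particle had to follow avidin through the junctions. But I can only scale by size within one pathway, and these dots appear to pass through the cell bodies. I should plan for an apparent permeability above avidin's, possibly around four times as high. Hourly frames could miss the linear rise. That factor is not established for umbilical cells, so I will check it here.

First I need cell-free chips to confirm linear fluorescence and ample binding capacity. Then I will perfuse 0.1 µM dots in 1% albumin, record luminal signal I₀, and flush and image every two minutes for twenty minutes. The captured signal's slope in the same segment gives P = (dI/dt)(V/A)/I₀, where V/A is channel volume over wall area.

I also want cell outlines and nuclei in the images. Diffuse deposits would support passage through cells, while lines would suggest junctions. Because dots held in cytoplasm could fool me, I will include a biotin-free chip before claiming that they crossed.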